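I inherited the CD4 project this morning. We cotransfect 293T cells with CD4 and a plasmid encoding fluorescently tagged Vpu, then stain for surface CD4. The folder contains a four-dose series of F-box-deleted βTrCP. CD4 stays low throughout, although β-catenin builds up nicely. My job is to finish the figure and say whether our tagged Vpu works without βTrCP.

I can't claim that yet. This construct can protect one substrate and miss another dependent one at every dose, so β-catenin settles nothing about CD4. I'll knock out βTrCP1 and βTrCP2 together, then restore each alone, since Vpu relies mainly on βTrCP2. In each line I'll divide CD4 without Vpu by CD4 with it. Dependence should push that ratio toward one in the knockout, with recovery on add-back. I'll run Vpu's ligase-binding serine mutant alongside. Its gap from wild type should close and reopen, although lost AP-1/AP-2 binding could leave a difference.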